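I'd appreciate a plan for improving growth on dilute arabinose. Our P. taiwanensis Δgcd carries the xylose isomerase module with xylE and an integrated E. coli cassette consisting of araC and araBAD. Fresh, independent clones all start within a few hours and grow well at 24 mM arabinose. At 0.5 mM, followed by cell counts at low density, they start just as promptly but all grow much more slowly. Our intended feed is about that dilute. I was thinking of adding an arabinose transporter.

The standard move is to add a transporter, and its weakness is that a foreign one can do harm where uptake is already sufficient. In this host, E. coli araE can do so even in single copy under its own promoter, giving long, erratic lags until mutants take over.

Your cassette contains no araE, and fresh clones start promptly together at both concentrations. There is no sign of a harmful component to track down. A rate that falls reproducibly with sugar concentration fits limited uptake, so go ahead.

Build separate variants with araE under a graded set of promoters, starting weak. Grow independent clones beside the present strain at 0.5 and 24 mM arabinose, with glucose controls. Record lag, and fit the slope of ln(cell count) against time before much sugar is consumed. Choose the lowest expression that gives the improvement you need without lengthening the lag.

Weak AraE expression is unproven in this background, and labs differ in their results with added transport, so confirm the benefit in your actual feed.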